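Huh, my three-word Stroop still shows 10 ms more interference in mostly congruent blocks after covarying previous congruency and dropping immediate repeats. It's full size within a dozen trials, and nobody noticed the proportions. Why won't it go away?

My best bet is that each word retrieves the response from its last appearance, even several trials back, which both your corrections miss. Responding is faster when that response is needed again, and such matches favour congruent trials in mostly congruent blocks. This needs no awareness and starts as soon as words recur. It may not explain the whole effect in every task, so check it in yours.

Before any exclusions, find each word's last occurrence within participant and block, and code whether its response matches the current one (+0.5 or -0.5). Drop first appearances and trials with an error on the current trial, previous trial or last occurrence. Fit a trial-level mixed model with and without this predictor, on the same trials. If the congruency by block interaction vanishes, retrieval suffices to explain it.

If some remains, people may be learning which response usually goes with each word. Rhythm could also contribute, since people tend to respond at the pace of recent trials, favouring congruent items in fast blocks. Or you may have real control adjustment, which can also be quick and unconscious.

Add how often the current word and colour were paired recently, previous RT, and the proportion congruent over the last ten or so trials. Let the last two interact with current congruency, and see which shrinks the remainder. Treat that as a hint, because with three words, pairing frequency and congruency proportion may be almost inseparable.

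To settle it, use four colours split into two pairs, with words appearing only in their own pair's colours. Make one pair about 90% or 10% congruent, depending on the block, and keep the other at 50% throughout. Giving the biased pair two thirds of the trials makes the lists roughly 77% and 23% congruent. Counterbalance the pairs and block order, and analyse the 50% items separately, aiming for at least 50 trials per cell. If the effect appears only on the biased items, it is item-specific retrieval or learning. If it transfers to the 50% items and survives adjustment for previous RT, you have reasonable evidence for list-wide control.

Simulate power from your current data first, as the transferred effect may be under 10 ms and could need 100 people or more. If keypress effects prove too small, vocal responses usually give you more interference to work with.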